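Dear colleague,

A hurried reader of digital PCR data may announce a duplication when a bacterium has just one insert. Genes near the replication origin are overrepresented in partly copied chromosomes. Other species' replication speeds suggest that slow growers escape this, but their replication is probably slow as well.

Microscopists meet a similar surprise. Measurements on purified StayGold monomers suggest turning the laser down relative to mNeonGreen, yet in young zebrafish embryos these proteins are no brighter, and the pictures come out underexposed. Nobody knows why.

What these cases share is a figure trusted beyond the conditions that produced it. That brings me to your plan.

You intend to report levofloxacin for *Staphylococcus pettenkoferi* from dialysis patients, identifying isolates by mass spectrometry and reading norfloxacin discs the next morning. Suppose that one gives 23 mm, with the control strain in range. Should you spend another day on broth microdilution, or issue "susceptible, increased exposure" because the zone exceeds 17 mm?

Notice that the threshold belongs to the genus, while your isolate belongs to one particular species. Whenever a rule has other subjects' typical values built in, it can make an abnormal newcomer seem normal. Your 17 mm stands where the borrowed speed and the purified protein stood. This species usually gives about 36 mm, so the apparent 6 mm margin hides a 13 mm shortfall, and you could recommend an ineffective drug. Your control only shows that the test ran properly.

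Spend the extra day. Levofloxacin-resistant *S. pettenkoferi* can give 22–25 mm, probably because its zones start so large. Leave the result pending and measure the minimum inhibitory concentration. Above 1 mg/L means resistant, which you should confirm with a gradient strip because it contradicts the screen. Do the same for other passes below roughly 30 mm, treating that trigger as provisional.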